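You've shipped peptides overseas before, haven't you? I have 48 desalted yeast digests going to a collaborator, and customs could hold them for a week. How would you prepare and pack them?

I haven't shipped anything myself, but the standard approach is to send them dry at ambient temperature. Dried peptides easily tolerate a week in customs, whereas dry ice would run out.

SpeedVac them completely in low-binding tubes, keeping half of each at -80 °C as insurance. Put the tightly capped tubes in a cryobox, seal it in a bag with desiccant, and courier it in a padded carton early in the week.

Declare them as "non-hazardous, non-infectious purified yeast peptides, no viable organisms, for research only" with a nominal value, and have your collaborator check import requirements first. Include a sample list with amounts, and warn them that the tubes will look empty. They should freeze them on arrival and spin before redissolving in 0.1% formic acid.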